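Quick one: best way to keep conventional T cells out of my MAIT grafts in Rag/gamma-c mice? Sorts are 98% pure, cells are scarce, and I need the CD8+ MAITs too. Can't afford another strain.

I'd give the recipients a short course of anti-CD4 (GK1.5) and anti-CD8 (53-6.7), 100 µg each i.p. on days 2 and 6 after transfer, then stop. Although it sounds wrong for your purpose, this suppresses conventional T cell outgrowth while MAITs, including CD8+ ones, still repopulate in roughly normal proportions. Allow at least two weeks after transfer for them to expand. Modest shifts are possible, so confirm subset recovery against a couple of untreated recipients at week four, especially if you use another CD8 clone or tissue other than lung.

A second sort is the alternative if you need cells never exposed to antibody, but it can cost a third or more of your yield, and the remaining contaminants can still expand. Either way, use a dump channel and a tight tetramer gate, and check every recipient for tetramer-negative T cells at harvest. Give control mice the same antibodies.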